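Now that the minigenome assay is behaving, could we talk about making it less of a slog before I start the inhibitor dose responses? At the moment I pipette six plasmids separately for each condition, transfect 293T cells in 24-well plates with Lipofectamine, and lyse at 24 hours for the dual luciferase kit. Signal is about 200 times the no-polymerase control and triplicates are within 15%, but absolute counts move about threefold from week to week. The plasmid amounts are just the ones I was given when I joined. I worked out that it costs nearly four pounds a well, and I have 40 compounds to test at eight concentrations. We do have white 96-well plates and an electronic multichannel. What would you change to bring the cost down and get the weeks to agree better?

I would make one large premix of the plasmids, transfect in bulk and move to 96-well plates. Your assay is healthy, and threefold drift in raw counts matters little if IC50s agree.

- Mix enough DNA for the whole screen and freeze single-use aliquots, plus a no-polymerase version. This removes weekly differences in plasmid ratios.
- Before committing, spend one plate comparing your recipe with half and quarter DNA doses and a few polymerase levels. If this is influenza, scale NP along with the polymerase and check raw counts as well as ratios, since extra polymerase alone can lower the signal, possibly because NP runs short. Stay below saturation, which can mask inhibition.
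- Try linear PEI at 3:1 by mass to DNA, since it costs pennies and suits 293T cells.
- Transfect in suspension, allowing roughly 25,000 cells and 100 ng DNA per well, then dispense onto compounds with the multichannel. Keep passage range, harvest density and timing fixed.
- Lyse in 20 µl and try 25 µl of each luciferase reagent, probably your biggest expense.

Put DMSO, no-polymerase and reference inhibitor controls on every plate, match DMSO throughout at 0.5% or less, and fill edge wells with PBS. Report percent of that plate's DMSO signal, and inspect the control luciferase separately for toxicity.

Triplicates need 960 wells before controls, so screen in duplicate and repeat only the actives, checking them against constitutive luciferase. First run the reference curve in two different weeks, looking for Z′ above 0.5 and IC50s within twofold. If PEI falls short, keep Lipofectamine at the smaller scale.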